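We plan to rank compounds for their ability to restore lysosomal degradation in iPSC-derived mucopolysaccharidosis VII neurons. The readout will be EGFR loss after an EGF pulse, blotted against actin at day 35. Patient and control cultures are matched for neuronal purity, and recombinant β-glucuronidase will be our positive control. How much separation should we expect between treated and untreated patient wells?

Uneven differentiation would be the usual concern, but your cultures are matched for purity. I am more interested in your letting one cargo speak for a whole disposal system. A protein disappears only after uptake, sorting, delivery and digestion, and cargoes make that journey differently. A reporter that escapes the fault looks healthy, which also leaves a treatment nothing to improve.

EGFR is such a reporter here, so expect little or no separation, and useful compounds scored as inactive. These neurons can degrade EGFR normally while failing to clear the coxsackievirus and adenovirus receptor (CAR), a defect that enzyme corrects. CAR's entry through lipid rafts probably explains the difference, though that is unproven and the evidence is thin.

Before screening, pilot both receptors in control, patient and enzyme-treated neurons. Progenitors won't substitute, because they can clear both normally. In separate wells, bind EGF or CAR's ligand, recombinant canine adenovirus type 2 fiber knob, at 200 ng/mL for 15 minutes at 4°C. Chase without ligand at 37°C, initially to 24 hours for EGFR and 2 hours for CAR, adjusting until controls show clear loss. Rank your compounds on whichever receptor shows a defect that enzyme reverses.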